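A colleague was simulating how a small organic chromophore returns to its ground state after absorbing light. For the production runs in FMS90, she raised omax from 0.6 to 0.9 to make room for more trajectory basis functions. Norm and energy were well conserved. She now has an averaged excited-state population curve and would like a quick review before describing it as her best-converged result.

The setting that stands out is omax = 0.9, because FMS90 uses that number twice. A back-propagated child must overlap existing functions by less than omax, but at the spawning point it must overlap its parent by more than omax. Demanding 0.9 there can discard useful children and artificially slow the decay, even with excellent norm and energy conservation. Dropping to 0.1 loses children through the other test. She should rerun the same initial conditions with omax between 0.4 and 0.6 and report that curve, treating any slower decay at 0.9 as a probable artifact.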